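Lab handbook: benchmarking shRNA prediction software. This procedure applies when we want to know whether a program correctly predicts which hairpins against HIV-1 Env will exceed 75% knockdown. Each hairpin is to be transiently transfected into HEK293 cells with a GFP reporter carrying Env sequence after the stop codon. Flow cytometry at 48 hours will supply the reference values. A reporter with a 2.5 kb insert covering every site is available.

1. Divide the targeted regions among GFP reporters carrying 425–650 bp each. In these cells, most Env hairpins show less knockdown on 1.5–3 kb inserts, by around 15 percentage points on average, so correct predictions could be scored as wrong.
2. Measure each hairpin on its own fragment, normalised to an untargeted red reporter and empty vector. Normalising alone would not rescue the long reporter.
3. Confirm the leading hairpins on the native transcript, because some will disagree.
4. Grade the software against the short-fragment values.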